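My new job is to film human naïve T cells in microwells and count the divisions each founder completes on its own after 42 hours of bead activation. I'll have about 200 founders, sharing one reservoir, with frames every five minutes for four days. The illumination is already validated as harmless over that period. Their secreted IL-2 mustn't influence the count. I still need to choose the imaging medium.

Phototoxicity is the standard worry, but the illumination has been cleared. What bothers me is having to exclude a signal that also keeps my subjects alive. Any record of a slow process is cut short if the subject dies first. If I simply block IL-2, I could lose many of my few families, and scoring their last division as a programmed stop would undercount.

In bulk culture, the answer is to block and supplement together: 5 µg/mL MQ1-17H12 anti-IL-2, 1 µg/mL basiliximab and 31.6 U/mL IL-2. The IL-2 exceeds neutralizing capacity, yet the cells survive better without dividing for longer.

I can only suspect that this carries over to sparse microwells. I'll pilot that mixture beside a separate antibodies-only chamber, scoring deaths apart from stops. It should leave more families alive on day four, with matching division counts while both chambers are well populated. If it adds divisions, I'll use less IL-2.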